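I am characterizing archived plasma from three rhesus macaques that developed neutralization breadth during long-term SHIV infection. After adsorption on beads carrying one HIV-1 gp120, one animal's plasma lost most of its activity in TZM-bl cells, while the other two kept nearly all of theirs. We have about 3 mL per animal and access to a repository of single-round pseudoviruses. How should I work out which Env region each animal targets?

All three animals need a direct test of the N332 glycan supersite, including the two whose activity stayed in solution. It is natural to send those two straight to apex and gp41 assays, but in humans as many as half of N332-dependent broad plasmas can resist monomer adsorption. That figure varies between labs and may not carry over to macaques.

1. Reserve plasma for the glycan mutants first. Titrate each sample against parental pseudoviruses and their single and double supersite knockouts. The doubles reveal antibodies that fall back on an adjacent glycan. A convincing result is a titer drop in four or more backgrounds, ideally from different subtypes.

2. Repeat the adsorption for three or four rounds, separately with gp120 from several strains each animal neutralizes. Across a cross-clade panel, calculate control ID50 divided by adsorbed ID50, and score values above two as depletion.

3. Where little is removed, leave N332, the apex, the gp120-gp41 interface and the membrane-proximal external region (MPER) open. Only the CD4-binding site moves down the list, provisionally. Good depletion still allows apex or interface dependence.

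4. Run mutants at 160, 166, 169 and 171 alongside the knockouts, because apex responses often ignore the N160 glycan. Follow with interface mutants if needed. Weaker neutralization of kifunensine-treated stocks suggests glycan involvement without locating it.

5. Accept MPER activity only if peptide competes neutralization of HIV-1 strains. For the CD4-binding site, require that a resurfaced core competes neutralization or that a non-broad antibody to the site blocks adsorption.

6. Label each animal using median titer loss, the fraction of viruses affected and the supporting assays. Reproducible knockout effects take priority over unsuccessful adsorption, and mixed or undefined is a legitimate answer.

Finally, set each animal's bead and knockout results side by side to see whether they disagree in your macaques. Mutations can reshape Env, so the assignments remain indirect until you isolate antibodies.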